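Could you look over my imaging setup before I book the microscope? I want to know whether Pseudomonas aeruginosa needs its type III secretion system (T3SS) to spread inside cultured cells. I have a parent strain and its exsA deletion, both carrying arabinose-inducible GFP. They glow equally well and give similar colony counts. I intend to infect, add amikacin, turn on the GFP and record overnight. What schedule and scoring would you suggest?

Inducing GFP with arabinose can lower effector secretion in bacteria carrying that plasmid, and fewer then spread through the cytoplasm. Your deletion strain stays in vacuoles anyway, so only the parent has spread to lose. Treating them alike could hide much of the difference you want. Matching fluorescence and colony counts cannot rule this out, and neither can unchanged host death.

The most important change is to give the parent a T3SS-promoter GFP reporter in place of its current plasmid. Cytoplasmic bacteria reliably express it without an inducer. Leave the deletion strain as it is, because the reporter requires ExsA.

Before booking the full run, make two checks. Film the parent with each label and compare the share of invaded cells showing cytoplasmic spread. Then grow four parent cultures, covering inducible plasmid or no plasmid and arabinose or no arabinose. Stimulate secretion with 2 mM EGTA, precipitate the supernatant proteins, and load a gel according to culture density. Return to your shared label only if it preserves both secretion and spread. The effect is known from just one background and construct, so these checks are how you learn its size in yours.

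On the day, infect at a multiplicity of 10. After 3 hours, switch to medium with propidium iodide and 200 µg/mL amikacin. Between 3.5 and 3.75 hours, add one volume of 10% L-arabinose to nine volumes of medium in the deletion wells alone, giving 1%. Record every hour from hour 4 through hour 20. Score bacterial location only in invaded, propidium iodide-negative cells, and leave out intensity comparisons because the promoters differ.

When you write up, say that the parent's results concern T3SS-expressing bacteria. Those that never switch on are invisible, so you will undercount vacuolar bacteria. If you need them too, fix parallel wells for inside/outside antibody staining.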